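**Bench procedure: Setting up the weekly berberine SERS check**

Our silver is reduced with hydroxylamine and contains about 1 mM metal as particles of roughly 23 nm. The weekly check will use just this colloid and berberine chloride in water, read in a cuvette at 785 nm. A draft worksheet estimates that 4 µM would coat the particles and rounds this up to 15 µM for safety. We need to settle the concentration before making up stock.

No aggregating salt is added here, so berberine must build the enhancing clusters itself. At 15 µM, expect several times less signal than the colloid can give.

1. **Use 1 µM final.** Mix 100 µL of 20 µM stock with 1.9 mL of colloid and read at once. The response peaks sharply here and is lost at 0.1 µM.
2. **Set the coating estimate aside.** Plausible particle counts give monolayer concentrations of about 0.2 to 5 µM, which span the whole peak.
3. **Confirm the choice once with fresh mixtures at 0.5, 1, 2 and 5 µM.** The evidence for the exact optimum is coarse. Compare areas over 1242-1308 cm⁻¹ at equal mixture age, treating differences of 5-10% as ordinary scatter.
4. **Compare extinction near 700 nm.** The strongest band should accompany the best signal. Its presence alone proves little, since it also appears at 10 µM.
5. **Keep the chosen concentration every week.** Otherwise a change in dose will look like a change in colloid quality. If a batch reads low, try less berberine in a fresh portion before rejecting it.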